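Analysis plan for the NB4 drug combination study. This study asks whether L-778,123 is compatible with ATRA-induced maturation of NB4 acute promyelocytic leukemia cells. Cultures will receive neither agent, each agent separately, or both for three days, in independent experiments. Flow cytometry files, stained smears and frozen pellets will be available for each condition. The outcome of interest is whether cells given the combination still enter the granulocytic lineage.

The conventional endpoints would be surface CD11b and nuclear segmentation. However, sustained L-778,123 suppresses both in HL60 cells that are nonetheless differentiating. Whether NB4 behaves likewise needs checking.

Our primary endpoint will therefore be ITGAM, ITGB2 and JAML mRNA. ATRA-like induction well beyond untreated and inhibitor-only levels will count as differentiation. For confirmation, duplicate cultures will be washed at 24 hours, with ATRA restored to both washout arms if the control requires it. We will then test surface markers and respiratory burst without requiring lobulation. Declaring a block will require failed transcript induction in viable cells.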